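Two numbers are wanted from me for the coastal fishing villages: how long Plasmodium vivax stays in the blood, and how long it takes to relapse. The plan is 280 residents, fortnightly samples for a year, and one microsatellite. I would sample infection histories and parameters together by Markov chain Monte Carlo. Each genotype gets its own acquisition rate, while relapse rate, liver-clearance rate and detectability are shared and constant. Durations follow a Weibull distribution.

I can't take this fit at face value. On simulated single-locus vivax cohorts, this model consistently returns durations and times to relapse that are too short. I need to see what it does with our design when I know the answer.

First, I'll fit the real data and save the mean duration d, the Weibull shape k, the per-sample detection probability and the other rates.

Second, I'll simulate a few cohorts of 280 people with mean duration d, and a few with about 3d. The Weibull scale is the chosen mean divided by Γ(1+1/k), where Γ is the gamma function. I mustn't skip the longer scenario, because it shows whether long infections could produce an estimate as short as mine.

Third, I'll observe those cohorts fortnightly for a year, at one locus and with our detectability, and refit without touching the priors.

Fourth, I'll compare estimated duration and time to relapse with their true values. If both scenarios are recovered, I'll report estimates and credible intervals normally. If they run short, I'll call mine probable lower bounds. If substantial errors go both ways, I'll call the quantity poorly identified and offer no bound.

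Our field coordinator, reading over my shoulder, asks, "How much does calling it a lower bound really fix? And what if we need an actual number?"

It stops people from reading a short estimate as fast clearance, but it corrects nothing. The true mean might sit well above the upper credible limit. For an actual number, my first attempt would be typing several loci and modelling parasite relatedness. That is not a proven cure, since it is unsettled whether the single locus, the likelihood or the sampler is at fault. I would put the new analysis through the same simulations. If it passes, we'll use its estimates, and if it still runs short, we'll publish the bound.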